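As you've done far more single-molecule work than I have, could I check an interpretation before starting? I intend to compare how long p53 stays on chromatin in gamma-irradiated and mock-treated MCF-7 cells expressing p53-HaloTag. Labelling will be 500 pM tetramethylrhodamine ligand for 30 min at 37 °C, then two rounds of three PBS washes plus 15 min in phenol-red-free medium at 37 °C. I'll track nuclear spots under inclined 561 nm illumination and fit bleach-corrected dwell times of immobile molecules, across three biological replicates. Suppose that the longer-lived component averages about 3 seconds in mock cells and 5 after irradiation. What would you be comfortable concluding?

I'd be comfortable concluding that p53's longer-lived chromatin interactions last roughly 1.7 times as long after irradiation, provided the increase shows up across your three biological replicates.

Dwell times of a few seconds are reasonable for a transcription factor, and your method suits that range. Bleaching cuts tracks short, but you're correcting for it, and with identical imaging settings it shouldn't favour the irradiated cells.

The thing I'd think about is that irradiation stabilises p53, so those nuclei may contain more tagged protein. Could crowding make one molecule's track run into another's and lengthen the apparent dwell? That would need a second labelled molecule to land within a few hundred nanometres of the first just as it left. Labelling at 500 pM is designed to give sparse, well-separated spots, so such events should be far too rare to turn 3 seconds into 5. Your washes and incubations in medium should also clear free dye, and both groups get the same treatment.

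I'd report the two residence times with the variation between replicates, the fraction of molecules in each component, and the time since irradiation, because the p53 response changes over hours. Describe the result as more stable chromatin binding after DNA damage. That fits with longer occupancy of response elements, although the tracking itself doesn't identify the sites. I'd go ahead as planned.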